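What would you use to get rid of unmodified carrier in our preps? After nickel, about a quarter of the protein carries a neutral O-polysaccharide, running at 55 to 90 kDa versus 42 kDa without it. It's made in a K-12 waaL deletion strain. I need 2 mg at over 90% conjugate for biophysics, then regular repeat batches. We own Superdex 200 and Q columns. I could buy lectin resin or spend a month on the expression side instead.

I'd use the columns you own, running Q first and then Superdex 200. A neutral polysaccharide tends to shield the carrier's charge, so the conjugate usually elutes earlier from Q. Gel filtration then removes the remaining carrier, though alone it would probably cost you the shorter glycoforms.

1. Start with about 20 mg of nickel-purified protein. That contains 5 mg of conjugate, measured as protein, so 40% recovery meets your target. Scout the conditions with 1 mg first.
2. Exchange into 20 mM Tris at pH 8, assuming the carrier's pI is below about 7. Load the Q column and run 0 to 300 mM NaCl over 30 column volumes, followed by a 1 M strip. Collect small fractions and keep the flow-through, since the conjugate may not bind.
3. Concentrate the conjugate fractions and run Superdex 200 in your biophysics buffer. Load no more than 0.5 mL on a 10/300 column or about 2 mL on a 16/600.
4. Pool by gel, leaving out the void and the trailing edge. Check the final purity by Coomassie densitometry against a dilution series of unmodified carrier, because blots quantify ladders poorly.

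If Q separates them badly, try a different pH or two passes of Superdex with conservative pooling. Hydrophobic interaction on phenyl resin is the next option. I'd buy lectin resin only if those fail and a blot shows that the lectin binds your particular polysaccharide.

Expression work needn't hold up the first 2 mg. For repeat batches, if your strain lacks only waaL, try also deleting wbbH through wbbL, provided your glycan pathway doesn't borrow them. These leftover K-12 O-antigen genes can hold conversion well down in some systems. Yours may not benefit, so compare both hosts under identical conditions for conversion and conjugate per litre. A week of small cultures testing lower carrier induction and overnight expression at 25 to 30 °C is also worthwhile, since reaching 50% conversion doubles the conjugate per load. Even a month is unlikely to eliminate the purification.

Pooling favours longer chains, so keep the same cut points between batches. Measure concentration by A280, which the glycan barely affects, and expect the conjugate to look oversized against globular standards.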